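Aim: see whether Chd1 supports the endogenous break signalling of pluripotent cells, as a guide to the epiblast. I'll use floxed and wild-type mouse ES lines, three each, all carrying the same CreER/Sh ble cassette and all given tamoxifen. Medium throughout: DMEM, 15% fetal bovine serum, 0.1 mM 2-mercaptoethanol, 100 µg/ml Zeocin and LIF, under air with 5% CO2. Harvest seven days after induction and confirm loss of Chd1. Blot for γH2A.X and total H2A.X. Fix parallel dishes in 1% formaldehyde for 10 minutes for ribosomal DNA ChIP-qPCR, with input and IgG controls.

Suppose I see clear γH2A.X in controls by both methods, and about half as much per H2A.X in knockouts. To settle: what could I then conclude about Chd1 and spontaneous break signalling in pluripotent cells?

I first need to know where the control signal comes from. Air, serum and rapid replication can all contribute γH2A.X, but these are ordinary ES conditions, so I'd treat them as a limit on extrapolating to the epiblast.

The Zeocin worries me much more. It is a bleomycin-family drug that cleaves DNA, and it is present throughout at a selective dose. Sh ble protects by binding it stoichiometrically, and resistant cells can survive while still sustaining breaks. Since each break spreads γH2A.X over a large chromatin domain, even a few per cell could rival the spontaneous signal.

Does sharing the cassette cancel this? It matches the exposure, but Chd1 loss could alter signalling at drug-induced breaks, their repair or Sh ble expression, plausibly by twofold. Total H2A.X, input and IgG cannot tell me what caused a break.

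I could therefore conclude only that Chd1 loss lowers γH2A.X, globally and at ribosomal DNA, in Zeocin-exposed ES cells. Its role in spontaneous signalling would remain unresolved. I'd withdraw Zeocin several passages before tamoxifen and repeat, keeping a parallel Zeocin arm and checking S-phase fractions. A reduction that persists without the drug would support the intended claim in culture.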